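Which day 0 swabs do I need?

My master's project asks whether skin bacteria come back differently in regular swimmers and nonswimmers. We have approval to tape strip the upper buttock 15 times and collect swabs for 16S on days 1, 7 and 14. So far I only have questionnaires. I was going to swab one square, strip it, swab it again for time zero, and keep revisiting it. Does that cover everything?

Best answer: Move your deep time zero sample to about 10 strips, and keep 15 for the injury. By 15 you have typically peeled away all the bacterial DNA that qPCR can detect. You could end up comparing both groups with reagent contaminants and concluding that nobody recovers.

You also need more squares, since each swabbing may remove cells or mix layers. Draw three of roughly 2 cm² on the left side. Leave one alone, strip one 5 times and one 10 times, and immediately give each about 50 firm strokes with its own moist swab. On the right, wound three unswabbed squares and use up one per appointment.

Work out weighted UniFrac from every follow-up to the same person's intact and 10-strip samples, and show both curves. The surface comparison alone can miss recovery toward the deeper community.

Experience with this is mixed, so try your own tape first. Quantify 16S after 0, 5, 10 and 15 strips, and put your deep baseline at the last level dependably above air swabs.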